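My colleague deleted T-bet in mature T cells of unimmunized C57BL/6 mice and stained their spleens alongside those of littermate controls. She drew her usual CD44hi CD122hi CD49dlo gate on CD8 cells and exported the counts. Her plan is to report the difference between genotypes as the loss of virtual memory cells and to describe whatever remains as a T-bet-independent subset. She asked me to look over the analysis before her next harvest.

The remainder could largely be Ly49+ CD8 regulatory cells, which share that gate, peak in middle age and apparently persist without T-bet. They would hide part of the loss, even with littermate controls. She should add anti-Ly49 clone 14B11, measure each mouse's Ly49+ fraction, f, and compare gate frequency × (1 − f), reporting both populations per spleen too. She should also look for shifted CD122 intensity. Her current files describe only the mixture. Because reports from other groups are mixed, she should verify Ly49 and Helios on the residual cells herself.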